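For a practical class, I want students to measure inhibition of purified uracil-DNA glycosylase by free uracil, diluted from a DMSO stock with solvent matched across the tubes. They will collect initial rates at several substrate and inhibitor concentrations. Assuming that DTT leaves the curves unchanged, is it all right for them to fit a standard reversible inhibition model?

Uracil contains no sulfur, so it cannot form a disulfide in DMSO. It is simply the enzyme's own product, binding reversibly.

Unchanged inhibition with DTT is deceptive for a sulfur-bearing base such as 2-thioxanthine, whose stocks form a disulfide that oxidises the zinc finger of Fpg even with thiol present. That chemistry is unavailable to your inhibitor.

Have the students fit their initial rates globally to the standard reversible models, choose the simplest that describes the data, and report its inhibition constant with a confidence interval.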